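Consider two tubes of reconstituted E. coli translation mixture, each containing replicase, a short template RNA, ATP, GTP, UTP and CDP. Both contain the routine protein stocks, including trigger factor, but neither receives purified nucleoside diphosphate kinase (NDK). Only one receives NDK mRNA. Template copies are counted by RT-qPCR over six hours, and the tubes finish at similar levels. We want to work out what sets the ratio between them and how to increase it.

While CTP formation limits replication, its rate is roughly k(T + H), where T is translated NDK, H is host NDK and k is activity per unit enzyme. The ratio of rates between tubes is therefore 1 + T/H. A large H pushes this towards one. Omitting purified NDK does not eliminate H, because a 0.1% impurity in a micromolar component supplies nanomolar enzyme. The procedure follows from shrinking H while preserving enough T.

1. Remove dispensable sources first. Omit trigger factor, whose NDK activity can survive stringent repurification. If the product needs it, use only a batch shown to be clean.

2. Measure the other contributions before and after cleaning. Incubate each component at twice working concentration with 2.5 mM ADP and 1.25 mM CTP for two hours at 37°C. Use 100 mM HEPES-KOH (pH 7.6), 70 mM potassium glutamate, 0.375 mM spermidine and 11 mM magnesium acetate. Measure ATP fluorometrically, including a control without CTP because myokinase needs only ADP.

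3. Give every remaining tagged protein two successive affinity purifications. Start with high-salt, nonionic detergent washes and adjust using the assay.

4. Prepare ribosome buffer containing 20 mM HEPES-KOH (pH 7.6), 6 mM magnesium acetate and 7 mM 2-mercaptoethanol. Dilute ribosomes twentyfold in this buffer plus 0.33 M KCl, 1% Triton X-100 and 1 mM dithiothreitol. Pellet at 150,000 g for two hours at 4°C, then rinse and dissolve in buffer with 30 mM KCl. Repeat the wash. Finish with three rounds of tenfold dilution in low-salt buffer and concentration on a 30 kDa filter.

5. Estimate H in the assembled mixture against a blank and 1.6 and 16 nM NDK standards, then confirm a response to mRNA.

6. Check yield, since cleaning can lower T. Enough enzyme for replication may be too little for gel quantification, so retain less purified mixture for expression checks.

The evidence comes from one laboratory and leaves open whether creatine kinase and myokinase must go. Measure background CTP formation with and without each.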